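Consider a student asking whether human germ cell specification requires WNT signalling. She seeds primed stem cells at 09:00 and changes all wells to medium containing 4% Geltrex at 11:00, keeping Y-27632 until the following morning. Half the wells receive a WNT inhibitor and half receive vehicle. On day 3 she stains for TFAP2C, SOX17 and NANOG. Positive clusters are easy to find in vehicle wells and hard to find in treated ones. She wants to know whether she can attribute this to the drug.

An absence of germ cell-like cells sometimes reflects the culture schedule. When the matrix overlay is postponed until 24 hours after seeding, colonies become epiblast-like or amniotic cysts and lack germ cell-like cells even without a drug. Empty treated wells then say nothing about the pathway.

Here, every well received its overlay at 2 hours, with the ROCK inhibitor retained, and the vehicle wells contain the expected clusters. The ordinary comparison of treatment with control is therefore sound.

For each well, count nuclei carrying all three markers and divide by the total number of nuclei. Requiring all three excludes endoderm, which also expresses SOX17. A control yield of a few percent is normal at this age. Average the wells within each condition, then calculate percentage inhibition as 100 × (1 − treated yield / vehicle yield). Inspect total cell counts for general toxicity, and repeat with independent platings to estimate uncertainty.

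If the reduction is reproducible and the cultures remain healthy, the student should conclude that the inhibitor suppresses specification, consistent with a requirement for WNT.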